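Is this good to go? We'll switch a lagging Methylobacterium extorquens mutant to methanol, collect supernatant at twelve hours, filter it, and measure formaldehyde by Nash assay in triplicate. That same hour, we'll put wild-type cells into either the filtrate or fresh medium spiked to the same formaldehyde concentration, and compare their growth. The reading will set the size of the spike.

Loss of formaldehyde in storage would be the common worry, but you're using the filtrate within the hour.

A supernatant reading from a slow strain does make me pause, because outside levels rise with leakiness as well as with overload. Such a mutant can release severalfold more formaldehyde than wild type while remaining normal inside. For that to mislead you, though, the reading must be standing in for the mutant's internal pool. Your recipients meet only the filtrate, and its concentration is exactly what Nash measures, however the formaldehyde got there.

Run it as written. Make fresh standards in your medium, keep the samples within their range, and spike the comparison medium to the measured value.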